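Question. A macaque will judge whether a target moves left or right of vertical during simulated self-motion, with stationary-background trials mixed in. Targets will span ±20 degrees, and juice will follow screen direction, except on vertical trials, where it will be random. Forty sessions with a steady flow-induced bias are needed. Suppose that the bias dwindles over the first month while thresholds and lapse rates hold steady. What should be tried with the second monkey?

Model answer. Fading motivation comes to mind first, but it should raise lapses or thresholds, and neither moves.

Notice instead that the design lets the subject earn more by showing less of the effect under study. Reinforcement acts on total earnings, so making one kind of trial uninformative achieves little while the remaining trials favour a change of strategy.

Flow that displaces apparent motion to the left produces wrong "left" answers to targets just right of vertical. Those trials are still scored, and the animal can rescue them by demanding more evidence before answering "left" in that flow. The recorded bias falls, and could be misread as a fading illusion. Paying all vertical trials, or none, would leave the same incentive and waste the second animal too.

The next monkey should be rewarded relative to its own perceptual bias from its first exposure to flow, because the fit cannot distinguish established compensation from perception. Once stationary-background performance is stable and unbiased, interleave the conditions and fit

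Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c),

where x is direction, λ the lapse rate, Φ the cumulative normal, S_c sensory noise, D a shared decision bias, and P_c the perceptual shift in context c, zero for the stationary background. Take initial priors from the first monkey's earliest sessions, and update trial by trial. Centre the targets on the posterior mean of P_c and put the reward boundary there, without D, so that side preferences still cost juice.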